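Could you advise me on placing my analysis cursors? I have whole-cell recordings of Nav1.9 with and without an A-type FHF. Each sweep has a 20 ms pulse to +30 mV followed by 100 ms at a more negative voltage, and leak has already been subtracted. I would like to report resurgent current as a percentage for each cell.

Put both cursors early, since this resurgent current peaks roughly 2 ms into repolarization. Using your FHF-free traces, set the first where the tail has mostly gone and the second before inward current starts creeping up. Divide the largest inward current between them by the transient peak near −30 mV and multiply by 100.

The creeping, sustained component needs no FHF and is probably window current, so report it separately. Cursors spanning the whole step could mistake it for resurgence. Do not zero on it either, because most of it develops after the peak you want.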